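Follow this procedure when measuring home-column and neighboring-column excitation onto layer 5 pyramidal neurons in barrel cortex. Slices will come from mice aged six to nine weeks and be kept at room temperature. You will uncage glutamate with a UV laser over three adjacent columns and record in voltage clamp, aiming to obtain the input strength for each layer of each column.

1. Plan two maps per neuron. Uncaging activates parvalbumin (PV) interneurons, and an ordinary map omits about a third of the layer 2/3 and layer 4 input recorded when they are silenced.
2. Give PV-Cre mice Cre-dependent eNpHR3.0 virus 2–4 weeks ahead. Check all three columns for expression, since uneven silencing could distort their comparison. About half of PV cells will be labeled near the injection.
3. On alternate trials, shine full-field 593 nm light from 7 ms before the flash through 60 ms after it. Set it to abolish evoked spikes in labeled cells. Do not substitute GABA-A blockers, which can cause epileptiform activity.
4. As workable starting settings, use 50 µM D-AP5 and hold near chloride reversal, around −60 mV. Total the excitatory events beginning at 3–25 ms and subtract expected spontaneous activity.
5. Verify that the event rate recovers within about 10 ms, consistent with mostly monosynaptic input.
6. Do not label the silenced map as true connectivity, since cells may simply fire more spikes. Report both conditions for every layer and column.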